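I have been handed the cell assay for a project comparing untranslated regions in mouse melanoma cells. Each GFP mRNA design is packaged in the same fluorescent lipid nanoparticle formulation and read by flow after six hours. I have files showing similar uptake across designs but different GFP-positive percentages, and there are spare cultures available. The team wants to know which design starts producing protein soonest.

Normally I would gate broadly and exclude fixable-dye-positive cells, but that could make particle damage look like slow translation. Injured cells can retain particles, express almost nothing and still pass the dye. That gap is established only for eFluor 450 in HeLa, so I will check our line. I will locate the particle-positive, GFP-negative events on scatter and stain freshly treated, unfixed cultures with propidium iodide and Annexin V. Stained cells with reduced forward scatter get reported as damaged, and I will compare designs within the unstained main population.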